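When is it safe to measure a system against part of itself? Drugs that trap topoisomerases on broken DNA are often rated by the dose giving half of each enzyme's maximal breakage. A resistant variant can score normally although its maximum has collapsed. Only breakage expressed against input DNA reveals the loss.

Chlorine analysis by mass spectrometry offers a similar temptation, which is to divide by the lead ions that generate the signal. Phosphorus removes more of those ions than of the signal, probably because the resulting lead phosphate still reacts, so the correction overshoots. The mechanisms differ, but in each case the internal scale shifts.

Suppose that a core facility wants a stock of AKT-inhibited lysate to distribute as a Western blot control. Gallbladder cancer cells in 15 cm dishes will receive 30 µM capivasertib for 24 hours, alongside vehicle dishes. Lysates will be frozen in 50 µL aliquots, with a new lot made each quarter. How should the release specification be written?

A specification needs a fixed scale, and the handiest lies inside the system being perturbed, where it may change along with the signal. Total AKT corresponds to the enzyme's maximum and to the lead ions, and total protein corresponds to input DNA. Analogy cannot give the direction, but sustained capivasertib is known to be capable of lowering total AKT. Dividing by it would then overstate a lot's pAKT content, and requiring it to match vehicle would condemn good lots.

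The facility should make about three pilot lots, confirming viability. For each band, it should divide by a total protein stain and then by the corresponding vehicle value. These results set the numerical limits and the direction for pAKT, which generally rises but falls in some settings. A lot is released when loading is even and pS6 is reduced, with pPRAS40 confirming inhibition. The certificate should state that total AKT may be either lower or unchanged.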